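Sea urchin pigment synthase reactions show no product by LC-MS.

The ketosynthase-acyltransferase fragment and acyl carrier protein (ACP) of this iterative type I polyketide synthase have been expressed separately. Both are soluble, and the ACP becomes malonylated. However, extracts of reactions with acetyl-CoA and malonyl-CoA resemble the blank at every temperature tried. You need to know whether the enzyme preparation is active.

Keep the preparation for now. Malonylation does not prove that an excised ACP can work with its ketosynthase, and further optimization may leave a false negative unchanged.

Repeat the assay with native and *E. coli* holo-ACP in separate tubes at equal concentrations, checking loading and ketosynthase priming by mass spectrometry. The free-standing bacterial carrier is a cheap test, though unproven for urchins. Search for longer products as well as the diketide. Cerulenin-sensitive product with only bacterial ACP implicates the native carrier. If both tubes stay blank, question the ketosynthase fragment too and assay the whole synthase.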